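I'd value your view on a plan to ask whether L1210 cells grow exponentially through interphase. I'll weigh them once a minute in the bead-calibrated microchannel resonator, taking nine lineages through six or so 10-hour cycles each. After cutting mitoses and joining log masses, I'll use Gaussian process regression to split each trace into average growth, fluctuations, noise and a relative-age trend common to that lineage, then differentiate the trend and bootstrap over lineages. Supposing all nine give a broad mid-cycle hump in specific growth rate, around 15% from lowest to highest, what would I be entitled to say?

You could say that buoyant mass departs modestly but reproducibly from exponential growth during interphase, with specific growth rate peaking mid-cycle. Exponential growth would give a flat line, and linear growth a steady twofold fall, so neither fits.

Could the method make that hump? A calibration factor drops out when you differentiate log mass. Errors at the joins would sit near the cycle's ends, whereas your feature is broad. Random fluctuations could leak into a trend fitted to six cycles, but they wouldn't peak at the same age in nine separately fitted lineages. So report the roughly 15% modulation with its bootstrap band, for which lineages are the right unit.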